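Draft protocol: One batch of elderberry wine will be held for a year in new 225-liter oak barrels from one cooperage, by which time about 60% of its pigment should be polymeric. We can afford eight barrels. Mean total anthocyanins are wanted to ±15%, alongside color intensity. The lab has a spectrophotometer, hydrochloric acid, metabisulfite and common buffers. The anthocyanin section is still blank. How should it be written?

Comments: You want to measure a minority component against a large background. If you get it by measuring everything and removing the background's contribution, small sample-to-sample changes in either term can overwhelm it.

Your reagents invite just that approach: total color in acid, less scaled sulfite-resistant color. With so much polymeric pigment, eight barrels that look alike might yield a mean too uncertain to use.

Red grape wine shows how large the problem can be. After a year in matched new barrels, this estimate can have a coefficient of variation (CV) of 30–50%, some ten times that of color intensity, and the small remainder is probably a contributor. At 37%, eight barrels give ±31%, and your target takes about 26. HPLC and pH-differential assays can give 3–10% in other wines. Why is unknown, and the pH-differential assay itself involves a subtraction, so the choice for elderberry has to be tested.

1. Obtain separate samples from several barrels of similar year-old elderberry wine.
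2. Run each in triplicate by sulfite bleaching and by pH differential, adding HPLC if available.
3. Calculate each assay's CV from the barrel means.
4. Solve n = (t × CV/15)², with n − 1 degrees of freedom, and round up. A 10% CV needs about five barrels.
5. Write in an assay that needs eight or fewer. If none does, use the steadiest and state the wider interval.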